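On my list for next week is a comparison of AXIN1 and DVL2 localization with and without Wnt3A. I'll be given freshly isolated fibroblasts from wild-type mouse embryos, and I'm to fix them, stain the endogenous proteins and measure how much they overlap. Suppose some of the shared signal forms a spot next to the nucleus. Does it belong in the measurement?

Most people would measure overlap throughout the cytoplasm, spot included, and that is right here. I'd hesitate in HEK293, where resident adenoviral E1B-55k pulls AXIN1, DVL2, APC and tankyrase into large perinuclear bodies, and where differing results between labs make co-staining one's own stock necessary. But fresh wild-type mouse fibroblasts have no E1B-55k to build or enlarge anything, and lying beside the nucleus doesn't make a spot artificial. I'll image both conditions identically, calculate overlap per cell, and compare independent preparations with those spots left in.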